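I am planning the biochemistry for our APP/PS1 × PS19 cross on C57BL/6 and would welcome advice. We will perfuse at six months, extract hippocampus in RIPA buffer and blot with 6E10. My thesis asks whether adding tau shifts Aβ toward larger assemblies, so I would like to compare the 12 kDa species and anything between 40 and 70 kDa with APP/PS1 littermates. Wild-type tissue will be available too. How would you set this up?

Measure every band separately, and keep anything near 55 kDa out of your main Aβ total in all groups. Hippocampal lysate from PS19 mice gives a band there on 6E10 blots, although those mice have no human APP. If it also appears in your cross, it would look just like the shift you are seeking, and a comparison with wild-type could mislead you. Excluding it may cost you some real Aβ, so for your question it is worth investigating as follows.

1. Save PS19-only littermates, which carry the same tau variant. Take hippocampus at six months and extract it in the same RIPA buffer.
2. Load equal protein from your experimental groups, PS19-only mice and wild-type mice on duplicate blots.
3. Probe one with 6E10 at 1:500 and leave the primary off the other. Give both anti-mouse HRP at 1:10,000 and the same exposure. These conditions are workable, though this control has not been shown to beat the alternatives.
4. If the band shows up without 6E10, try IgG depletion and repeat. The secondary could be seeing the mouse's own heavy chain, which perfusion makes less likely without eliminating the possibility.
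5. If the band needs 6E10 and is present in PS19-only lysate, try tau immunodepletion alongside a mock depletion. Binding to human tau is the likeliest explanation, but the paired blots alone cannot identify the protein.
6. If every control is blank, still test the band with an end-specific Aβ antibody, since 6E10 recognizes APP fragments as well.

Your 12 kDa measurement is on firmer ground. Through six months of age, PS19 lysate gives no false signal there or at the 100 kDa APP band. Base the genotype comparison on the total that omits 55 kDa, and add that band only when you have identified it as Aβ.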